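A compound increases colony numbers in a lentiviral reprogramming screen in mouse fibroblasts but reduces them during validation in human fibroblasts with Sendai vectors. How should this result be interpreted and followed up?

Treat it as a context-dependent hit that has not validated in human cells. Species and vector changed together, so you cannot yet tell which caused the reversal.

- Toxicity or mistimed dosing is my first suspect, since mouse conditions often transfer poorly. Test five or six threefold dilutions, mostly below the screening dose, in early and late windows. Falling counts in untransduced cells indicate toxicity or growth arrest.
- The effect may depend on the vector. The compound could boost lentiviral expression or impair the RNA replication that Sendai needs. The G9a/DNMT1 inhibitor CM272, for example, helps lentiviral reprogramming but can abolish Sendai colonies, probably by inducing interferon genes. Compare reporter or transgene levels around days 3 and 7, and measure OAS1, MX1 and MX2 after treatment. Try delaying treatment until after replating, though Sendai may still be vulnerable then.
- The biology may differ. Mouse cells reach naive pluripotency while standard human cultures are primed, so MEK inhibition, for example, can help one and harm the other.

The most informative next experiment is human fibroblasts with both vectors side by side, plus the original mouse condition as a positive control. Benefit with lentivirus alone implicates delivery, so try episomal plasmids if you need integration-free lines. Harm with both suggests dose or species. Adding mouse cells with Sendai completes the comparison.

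Use matched vehicle controls and three independent runs, and score Nanog-positive mouse or TRA-1-60-positive human colonies per input cell, since the original hit may have reflected partially reprogrammed colonies. If no tolerated dose or window helps with either vector in two or three human donors, drop it for human work.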